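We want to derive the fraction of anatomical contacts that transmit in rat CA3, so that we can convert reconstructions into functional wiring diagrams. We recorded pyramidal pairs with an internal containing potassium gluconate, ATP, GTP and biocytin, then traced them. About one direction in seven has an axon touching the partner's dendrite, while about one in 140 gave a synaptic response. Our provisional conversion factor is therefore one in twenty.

Every response was measured after pipettes containing ATP and GTP had entered the tissue. Their outflow may suppress transmission while leaving anatomy intact.

Let c be the fraction of directions with a contact, f the fraction of those that normally transmit detectably, and m the fraction of these still transmitting after patching. The detection rate is D = c × f × m. Thus D/c equals f × m, and your factor assumes m = 1. Stable traces cannot verify that, because suppression would precede them.

To separate the terms, interleave standard and ATP/GTP-free solutions in different slices, matched for age, temperature, subregion and spacing. Test about 500 directions each and monitor rundown. Matching holds c and f constant, so if nucleotide-free pipettes mask nothing:

m = D(standard)/D(free), and f = D(free)/c.

Resample animals for intervals. If D(free) were 4%, f would exceed one in four. Any remaining masking would make this an underestimate. Evidence for the effect is slim and spillage is an unproven explanation, so m must be measured.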